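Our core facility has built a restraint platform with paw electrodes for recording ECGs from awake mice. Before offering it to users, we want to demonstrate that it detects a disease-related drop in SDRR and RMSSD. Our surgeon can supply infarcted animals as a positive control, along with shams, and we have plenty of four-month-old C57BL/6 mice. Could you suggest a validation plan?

Under restraint, C57BL/6 mice have a fast, very regular heartbeat, leaving little variability for an infarct to remove. Your platform could therefore work perfectly and still fail its validation. C57BL/6 × 129 F1 hybrids make a more promising positive control, with about three to four times the baseline variability and a drop of roughly 60–80% after infarction.

That pattern may not hold in every facility, since reports are mixed, so begin without surgery. Acclimatise a few mice of each background, record for ten minutes, and check that hybrid values are severalfold higher. Then inject atropine at 0.5 mg/kg with propranolol at 1 mg/kg intraperitoneally and record again ten minutes later. Look for the strains to converge, because RMSSD falls in both and a fall alone cannot establish suitability.

If they converge, size the hybrid groups from your pilot, assuming a more modest drop. Allow two females or 2.5 males per infarcted survivor. Compare with shams on days 3, 7, 14 and 28, skipping day 1, when surgery and analgesia distort the recordings.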